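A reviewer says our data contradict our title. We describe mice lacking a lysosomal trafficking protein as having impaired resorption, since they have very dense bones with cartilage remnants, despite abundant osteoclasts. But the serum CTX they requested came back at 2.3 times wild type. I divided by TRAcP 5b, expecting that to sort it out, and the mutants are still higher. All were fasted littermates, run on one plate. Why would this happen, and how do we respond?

High CTX doesn't by itself overturn your conclusion. Dense bone with retained cartilage and abundant osteoclasts is strong evidence of defective resorption, and in osteoclast-rich osteopetrosis serum CTX can be as high as yours even when the cells barely resorb. I would consider three explanations, in this order:

- Many weak osteoclasts on a greatly enlarged bone surface can release more fragments overall. Quantify total osteoclasts per section as well as per bone surface. Raised parathyroid hormone may add to this, so measure it and calcium if serum allows.
- Collagen may be degraded without productive excavation, or its fragments processed differently when lysosomal trafficking fails, possibly outside bone too. Comparing pits with CTX release in culture tests the osteoclast contribution.
- Renal clearance may be reduced, since lysosomal defects can affect the kidney. Check urea or cystatin C in leftover serum.

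The ratio can't settle this because it assumes TRAcP 5b tracks cell number equally in both genotypes. A trafficking defect may reduce TRAP secretion itself, which would undercount your osteoclasts and inflate the ratio, so compare the serum values with your section counts. Rerun a few samples in dilution to check CTX linearity, but your design makes a technical error unlikely.

The decisive experiment is resorption on bone slices. Seed equal numbers of precursors from about six mice per genotype, using spleen for both if marrow is scarce. Culture with M-CSF (25 ng/ml) and RANKL (50 to 100 ng/ml) for 10 to 14 days, then measure pit area, pit depth and medium CTX, counting osteoclasts before stripping the slices. If you have no live mice, quantify cartilage remnants and examine ruffled borders in suitably fixed tissue.

Report both markers, and if the pits confirm the defect, reply along these lines: "Serum CTX reflects whole-body fragment production and clearance, and does not isolate osteoclast function. Normalising to TRAcP 5b may not correct this, since the mutation could also impair TRAP secretion. We therefore measured resorption directly and found it reduced per osteoclast, consistent with the retained cartilage. We now discuss the elevated CTX, which may reflect a greater total number of osteoclasts."

If the pits are normal, measure bone formation with calcein labelling and retitle around "osteoclast-rich osteopetrosis".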